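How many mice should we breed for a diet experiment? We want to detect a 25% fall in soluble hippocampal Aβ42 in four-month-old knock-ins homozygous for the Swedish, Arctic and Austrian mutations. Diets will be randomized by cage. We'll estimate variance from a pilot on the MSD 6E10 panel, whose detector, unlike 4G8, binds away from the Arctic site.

Your animal count will inherit an assay choice made from a binding map. Maps locate binding, but say little about signal over background in tissue, and a changed residue needn't stop an antibody working.

If 6E10 leaves these young brains near its quantification limit, the pilot will mix assay noise with biological variation. You could breed extra mice and still be unable to measure a fall.

For this material, the 4G8 panel is reported to be more sensitive even though its epitope contains the Arctic site. That is one laboratory's unexplained finding, with no effect size, so settle the kit first. Run both on the same pooled soluble extract, starting undiluted. Keep the one that quantifies Aβ42 furthest down the dilution series with acceptable linearity and spike recovery, and confirm that a 25% fall would stay in range. Then run your pilot on that kit and calculate numbers from its variance.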